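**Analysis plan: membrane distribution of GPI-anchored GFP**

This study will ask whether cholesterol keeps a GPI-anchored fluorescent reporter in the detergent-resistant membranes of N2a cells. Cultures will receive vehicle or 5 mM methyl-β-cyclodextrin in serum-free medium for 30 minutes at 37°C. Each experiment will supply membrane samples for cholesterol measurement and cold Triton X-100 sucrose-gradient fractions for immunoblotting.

**Inclusion.** No preparation will be excluded for unchanged cholesterol. In this line, mild treatment can displace insulin-degrading enzyme, and flotillin in part, without lowering the bulk reading, while phosphatidylcholine and sphingolipid proportions decline. Because published results are mixed across laboratories, we will determine whether our cultures behave this way.

**Conditions.** At least three independent experiments will each include vehicle, treatment, add-back and recovery. Add-back will use 1 mM water-soluble cholesterol for 30 minutes at 37°C, a practical choice with no demonstrated superiority. Recovery dishes will spend that interval without cholesterol.

**Protein outcome.** Buoyant share will equal light-fraction signal divided by whole-gradient signal, for both reporter and flotillin. Membrane totals will distinguish relocation from loss.

**Lipid outcomes.** All conditions will undergo cholesterol assay and thin-layer chromatography for phosphatidylcholine and sphingolipids against standards. Values will be expressed per milligram of protein to capture absolute changes.

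**Contrasts.** Within experiments, we will compare treatment with vehicle and add-back with recovery. Recovery versus treatment will assess spontaneous reversal, and cholesterol above vehicle levels will indicate overloading.

**Limits.** Rescue will not by itself assign a cause, since it also occurs when bulk cholesterol has not fallen. Displacement in that setting may reflect other lipid losses or undetected removal of surface cholesterol, and bulk profiles cannot separate these.

**Decision rules.**

1. If neither proteins nor lipids change, surface cholesterol will be measured before any dose increase.
2. If the reporter shifts, only cholesterol falls, and add-back restores both while recovery does not, cholesterol loss will be reported as a supported cause.
3. If the reporter shifts while other lipids fall, or none measurably does, the effect will be reported as cyclodextrin-sensitive. We will then reduce cholesterol synthesis genetically, and count a matching shift with other lipids stable as support for a role of cholesterol.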